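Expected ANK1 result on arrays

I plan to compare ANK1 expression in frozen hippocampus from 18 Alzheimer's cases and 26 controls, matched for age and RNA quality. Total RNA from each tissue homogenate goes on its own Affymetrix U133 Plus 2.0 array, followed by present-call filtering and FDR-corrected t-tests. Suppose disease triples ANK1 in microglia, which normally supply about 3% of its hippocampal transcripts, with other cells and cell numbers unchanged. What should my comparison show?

Each array measures ANK1 RNA pooled from every cell type, so what matters is how much the microglial change moves the total. If microglia supply 3% of ANK1 transcripts, tripling their contribution gives 97 + 9 = 106% of the control level. That is a 1.06-fold increase, or about 0.08 on the log2 scale.

Variation between post-mortem brains is much larger, with a standard deviation of roughly 0.3 to 0.5 log2 units even after matching. With 18 cases and 26 controls, the standard error of the difference would be about 0.09 to 0.15. The expected shift is therefore less than one standard error, and it would rarely reach nominal significance, let alone survive FDR correction across thousands of probe sets. Detecting the change calls for a cell-resolved measurement, such as qPCR on captured microglia or in situ hybridisation with a microglial marker.

Assuming ANK1 passes the present-call filter, your comparison should show a fold change near 1 and no significant difference, despite the real threefold rise in microglia.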